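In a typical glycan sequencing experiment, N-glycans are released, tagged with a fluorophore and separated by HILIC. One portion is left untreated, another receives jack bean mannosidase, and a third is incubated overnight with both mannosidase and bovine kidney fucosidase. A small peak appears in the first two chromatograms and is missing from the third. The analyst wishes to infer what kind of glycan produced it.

Surviving mannosidase implies protected arms. Terminal GlcNAc protects them, whereas core fucose does not. Kidney fucosidase may contain up to about 0.2% β-N-acetylglucosaminidase, and conversion grows with time, so an overnight incubation could uncap a scarce glycan for mannosidase to trim. Disappearance therefore cannot establish fucose.

Two independent observations are required. Digest separately with glucosaminidase to detect the cap, and measure mass to distinguish fucose (146.06 Da) from GlcNAc (203.08 Da). The contaminant route is inferred, but you can test it by giving a capped, fucose-free standard the same treatment.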